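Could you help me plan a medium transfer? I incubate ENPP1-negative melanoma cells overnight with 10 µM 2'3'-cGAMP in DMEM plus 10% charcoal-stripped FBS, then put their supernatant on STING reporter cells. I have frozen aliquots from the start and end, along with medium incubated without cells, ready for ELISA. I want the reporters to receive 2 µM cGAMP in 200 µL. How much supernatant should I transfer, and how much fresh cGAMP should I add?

Plan on about 40 µL of supernatant plus 160 µL of fresh medium, with no extra cGAMP. Most of your 10 µM should remain. Regular FBS would break it down, but charcoal-stripped FBS can lack that activity despite retaining most of its protein, and your melanoma cells contribute no ENPP1. Adding a full replacement dose would roughly double the intended exposure.

Confirm the concentration before transferring. Since 10 µM is about 6,700 ng/mL, a kit with a 2 ng/mL midpoint needs roughly a 1:3,400 dilution. Use that for all three aliquots. Divide the cell-free result by the starting result and look for a value near one. This check matters because the supporting evidence is limited to one supplier's product. If recovery is poor, reassay at lower dilutions and test another lot.

Then calculate the transfer volume in µL as 200 × 2 ÷ the measured concentration in µM. Wash the reporters and use the same stripped-serum medium for them, since regular serum would restart degradation. Check whether the reporters themselves express ENPP1, too.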